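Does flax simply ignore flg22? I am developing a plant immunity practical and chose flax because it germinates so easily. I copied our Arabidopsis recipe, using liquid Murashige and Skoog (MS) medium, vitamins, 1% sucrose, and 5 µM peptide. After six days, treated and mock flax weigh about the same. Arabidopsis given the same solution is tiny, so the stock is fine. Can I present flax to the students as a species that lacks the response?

You cannot conclude that yet. First rerun it with the sucrose left out of the treatment liquid. In poppy, the customary 1% can hide growth inhibition in plants that respond perfectly well to flg22. Arabidopsis is inhibited despite the sugar, so your control would look just as convincing if the medium were hiding a flax response.

Whether flax shares this behaviour needs testing. Even in poppy the evidence is slim, and the idea that supplied sugar pays the growth cost of defence is only a hypothesis.

Start seeds on solid MS for two to five days, with sucrose if you like. Make one batch of liquid MS with vitamins at pH 5.7, divide it, and add 1% sucrose to half. Split each half between water and 5 µM flg22, giving four groups. Put at least eight seedlings per group into 24-well plates with 500 µL per well. Keep them at 23–25 °C with 16 hours of light daily for five to seven days, without refreshing any wells, and then weigh them.

For each medium, work out percent inhibition as 100 × (1 − mean treated weight / mean mock weight). Do the whole thing again independently and calculate that run separately. Trust the balance over your eyes, since responsive poppy is only around a quarter lighter and flax could be subtle too.

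If inhibition appears reliably without sugar and the mocks are healthy, use that medium for the class and describe your first result as medium-dependent. If neither medium works, look for a reactive oxygen burst using Amplex Red on roots or luminol on leaf discs. Avoid luminol on whole seedlings, which can miss a real response. A burst would show that your flax detects flg22 even though its weight does not reveal it.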